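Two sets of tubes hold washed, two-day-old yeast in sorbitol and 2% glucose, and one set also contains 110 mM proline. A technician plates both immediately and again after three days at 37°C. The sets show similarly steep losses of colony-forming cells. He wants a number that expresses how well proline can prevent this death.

Final counts equal initial counts times survival, S, so proline's effect is P = log10(S_proline / S_control). Once killing plateaus, around 10 mM glucose, the denominator stops falling. The numerator can keep falling, shrinking P by roughly three logs at 2% (110 mM). Equal killing therefore does not imply equal rescue.

It follows that he should titrate glucose without proline, choose the lowest fully lethal dose that leaves countable survivors, and compare P there with P at 110 mM, using confidence intervals, before calling proline inactive. Titration also checks the 10 mM figure, which comes from one background.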